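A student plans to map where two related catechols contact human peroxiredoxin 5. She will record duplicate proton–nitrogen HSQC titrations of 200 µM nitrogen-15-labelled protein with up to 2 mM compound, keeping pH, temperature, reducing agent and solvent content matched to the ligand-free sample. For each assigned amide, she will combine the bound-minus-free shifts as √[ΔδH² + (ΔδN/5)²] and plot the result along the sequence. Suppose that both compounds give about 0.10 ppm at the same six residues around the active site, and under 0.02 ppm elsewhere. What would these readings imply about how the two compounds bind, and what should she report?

Let's begin with what we are subtracting. Each bound spectrum is compared with a free one at matched pH, temperature, reductant and solvent, so those effects should largely cancel. Six residues moving at least five times more than the background, clustered around the active site, give us good evidence of local binding, although some may respond indirectly.

Now we compare one compound with the other, and here the formula matters. Squaring removes the signs, and adding hides which nucleus moved. A proton shift of +0.10 ppm, a proton shift of −0.10 ppm and a nitrogen shift of 0.50 ppm all give us the same bar. This is a real concern for catechols because an aromatic ring shields protons above its face and deshields those near its edge, by amounts that can readily reach tenths of a ppm. A tilted or flipped ring could therefore affect the same six amides while sending their peaks in different directions. Similar magnitudes are compatible with a shared pose, but we have discarded much of the information that would test it.

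We also cannot assume that occupancy cancels. At 2 mM compound, a Kd of 0.5 mM gives roughly 80% bound, whereas 3 mM gives roughly 40%. If we use the last titration point as the bound state, equal bars could conceal a twofold difference in the true bound shifts.

She should report that both compounds bind at the same active-site region, without concluding from these plots that they share an orientation or affinity. Her existing spectra let her go further: she can fit each Kd, extrapolate to saturation where the curves allow, and compare signed proton and nitrogen shifts residue by residue. Matching directions and relative sizes would support a similar pose, while reversals would point to different geometry or a substituent effect. Establishing the actual poses would need intermolecular NOEs or a structure.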